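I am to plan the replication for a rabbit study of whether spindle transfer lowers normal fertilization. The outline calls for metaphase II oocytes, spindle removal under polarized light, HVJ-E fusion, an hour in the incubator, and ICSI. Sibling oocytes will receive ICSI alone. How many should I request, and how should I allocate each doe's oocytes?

Before calculating anything, I notice that the cells are disturbed and then assumed to sit unchanged until tested. Living material often answers a procedure by abandoning the very state we wanted. Heavy doses of ribosome-stalling drugs can do this: intended to preserve protein contacts, they reduce some, probably because the cell shuts down translation initiation.

Here the wanted state is meiotic arrest, and the disturbance is the transfer. If arrest breaks, I would attribute to reconstruction a loss that belongs to our timetable. More replicates would only make that error more convincing.

Mouse oocytes can be activated by transfer even with HVJ-E, probably through calcium influx, and resume meiosis while recovering. Injecting first can keep their fertilization near control levels. Labs disagree, however, and I can only suspect the same of rabbits.

I'll therefore divide each doe's oocytes among three age-matched arms: the outline, ICSI alone, and injection first. In the last, intact recipients will go directly from injection into cytochalasin B, provisionally at the mouse dose of 2.5 µM for 5–10 minutes, followed by immediate exchange, fusion and washing. I'll request enough to inject about 80 per arm initially, plus spindle donors for both transfer arms and spare transfer-first oocytes to stain for anaphase just before injection.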